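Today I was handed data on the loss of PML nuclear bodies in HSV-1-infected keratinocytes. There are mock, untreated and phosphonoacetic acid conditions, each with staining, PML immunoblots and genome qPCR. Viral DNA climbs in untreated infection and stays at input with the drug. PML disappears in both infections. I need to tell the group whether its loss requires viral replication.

The usual first move is to compare infection with and without the inhibitor, and here that is enough. I would hesitate if the drug had abolished the response, because blocking polymerase also lowers total viral RNA. That would call for a nonreplicating, strongly transcribing mutant and spike-in measurements.

But PML disappears under the drug, and qPCR shows that the block worked. There is no missing response for reduced expression to explain. I will plot the comparison and report that PML loss does not require genome replication under these conditions.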